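A receptor biochemist might assume that a tagged receptor which binds a blocking drug normally is working normally. But a bulky tag on the inner tail of the A2A adenosine receptor preserves that binding while greatly raising the dose of activator needed for signalling. It probably obstructs the receptor's partner inside the cell.

A tag can also flatter. A bacterial protein fragment that needs pairing to reach its destination may arrive anyway when fused to fluorescent mCherry, probably because the tags associate. The tag alone stays diffuse. In each case, the control passes because it omits the circumstance in which the tag matters.

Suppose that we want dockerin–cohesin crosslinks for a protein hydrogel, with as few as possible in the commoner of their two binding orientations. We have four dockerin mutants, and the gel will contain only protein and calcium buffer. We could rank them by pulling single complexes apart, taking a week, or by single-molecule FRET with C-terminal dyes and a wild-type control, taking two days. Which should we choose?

The faster route tests two modifications together, though only one enters the product. Their combined effect cannot be read from either alone. Two wild-type peaks, like normal drug binding or diffuse mCherry, leave the crucial combination untested. We could therefore select a mutant that barely changes the gel.

A terminal dye can selectively destabilize one dockerin orientation, so that a feeble mutation erases its peak. Undyed, most complexes may still bind that way. Choose pulling, with site-specific tethers, and keep only traces in which a marker domain unfolds on each partner. Before trusting any FRET ranking, pull the mutants both labelled and unlabelled.

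Convert each fraction f to odds, f/(1−f). If unlabelled wild type were 0.75 and unlabelled mutant 0.60, the odds would merely halve, from 3 to 1.5. A labelled mutant fraction of 0.05 would mean a further fall of nearly thirtyfold due to dye. The figure to use for the gel would be 0.60.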